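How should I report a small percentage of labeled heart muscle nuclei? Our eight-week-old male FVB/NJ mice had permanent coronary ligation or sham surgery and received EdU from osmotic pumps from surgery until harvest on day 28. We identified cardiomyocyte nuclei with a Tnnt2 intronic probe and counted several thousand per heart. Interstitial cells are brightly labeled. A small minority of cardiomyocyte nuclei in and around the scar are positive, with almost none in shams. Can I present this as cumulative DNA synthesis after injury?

You can take that reading at face value. A low count is misleading when a few injections end before the cardiomyocytes become active. In mice like yours, their DNA synthesis is greatest at about days 12–15, so dosing confined to week one can fall short of the peak by tenfold or more.

Your pumps supplied EdU through day 28. Label was therefore available before, during and after the expected rise, and there is no missed window to correct for.

For each animal, divide the nuclei positive for both EdU and the probe by all probe-positive nuclei, and multiply by 100. Do this separately for border, infarct and remote tissue, and compare with shams using mice as replicates. Give the raw counts too, because k positives carry a relative counting error of about 1/√k.

Call the result cumulative labeling over 28 days. It may exceed values from four-day injection schedules. Keep your wording of DNA synthesis, since a cardiomyocyte can copy its DNA without dividing.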